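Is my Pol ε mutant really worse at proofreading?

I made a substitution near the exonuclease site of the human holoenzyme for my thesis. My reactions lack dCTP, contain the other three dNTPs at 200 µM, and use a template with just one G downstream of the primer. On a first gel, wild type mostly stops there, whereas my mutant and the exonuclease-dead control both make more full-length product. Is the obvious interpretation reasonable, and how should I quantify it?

Yes, that pattern supports a proofreading defect.

There is a case where this kind of comparison misleads, which is when C is the base in the template and dGTP is left out. Wild-type human Pol ε then tends to put in A and carry on, looking much like the exonuclease-dead form. Leaving out dCTP is a different experiment, because your enzyme is facing G. That is an appropriate site for seeing proofreading, and your controls already differ in the expected direction. Keep your substrate.

For the thesis figure, do the normal time course:

1. Normalise all three proteins by how much DNA they synthesise when given every dNTP. Equal protein mass does not guarantee equal activity.
2. Set the primer-template concentration a few hundred times above the enzyme concentration, so released polymerases rarely return to stopped products.
3. Stay with 200 µM each of dATP, dGTP and dTTP. Dropping into the physiological range can wipe out the contrast.
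4. Run at 37 °C for four minutes, removing and stopping a sample every minute.
5. Subtract the gel background and work out 100 × full-length / (full-length + stalled) for every sample. Primer that was never extended does not belong in the denominator.
6. Plot that percentage against time. If it is flat, the products are accumulating and lots of primer is left, report the average. If it slopes upward, stalled strands are probably getting extra chances, so redo it with less protein or earlier samples.

Results with these assays have been mixed from one group to another, so include both controls in each repeat and make sure their separation holds in your hands.

If it does, and your mutant stays near the dead control, you can write that it shows increased bypass consistent with reduced proofreading. Any claim about mutation rates in cells would need a separate measurement.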